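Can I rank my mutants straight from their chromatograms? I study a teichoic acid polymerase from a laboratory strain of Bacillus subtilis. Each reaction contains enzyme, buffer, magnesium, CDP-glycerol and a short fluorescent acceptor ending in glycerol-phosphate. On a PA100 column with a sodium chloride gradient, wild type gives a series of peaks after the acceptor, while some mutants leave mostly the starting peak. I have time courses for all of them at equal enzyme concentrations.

**Best answer:** Yes, you can. Anion exchange becomes misleading when an enzyme alternates a neutral sugar, such as galactose, with glycerol-phosphate. Their opposite effects on retention can leave short products almost on top of the acceptor, and those reactions need a high-percentage polyacrylamide gel. Your only donor is CDP-glycerol. Every residue added brings another negative charge, with no neutral sugar to offset it, so the products elute progressively later.

Locate the acceptor using a no-enzyme sample, then integrate it and all the later tagged product peaks. Divide the summed product area by the total of product and acceptor areas to obtain the fraction extended. Multiply by the starting acceptor concentration, plot against time, and fit the early linear portion. Express each mutant's slope relative to wild type, with replicates to show whether close rankings are meaningful.

This measures how quickly acceptor is consumed, while the spread of later peaks shows how far chains grow. A mutant matching the no-enzyme trace has no detectable extension activity under your conditions.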